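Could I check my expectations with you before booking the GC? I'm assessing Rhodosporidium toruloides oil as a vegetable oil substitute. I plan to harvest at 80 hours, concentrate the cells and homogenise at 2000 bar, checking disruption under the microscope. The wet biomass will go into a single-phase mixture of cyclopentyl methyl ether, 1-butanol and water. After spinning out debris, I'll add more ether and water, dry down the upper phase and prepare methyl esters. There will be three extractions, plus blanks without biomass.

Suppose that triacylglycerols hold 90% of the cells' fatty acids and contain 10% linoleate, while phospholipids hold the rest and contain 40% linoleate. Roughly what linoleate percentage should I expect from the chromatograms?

Let's follow 100 fatty acid chains from the living cell to the vial. Ninety sit in lipid droplets, and nine of those are linoleate. Ten sit in membranes, and four of those are linoleate. We start with 13 in 100, and that changes only if some step treats the chains unequally.

At harvest, the cell has a large oil store that will barely change during a short, cold spin. Then the homogeniser tears it open, and droplets and membrane fragments meet the solvent. Could the blend favour one class? It could, so let's size that up. If we recover all the triacylglycerol but only half the phospholipid, we get 11 in 95, or 11.6%. If we instead lose half the triacylglycerol, we get 8.5 in 55, or 15.5%. Those are severe losses for modest shifts. With broken cells, ether to dissolve the oil and butanol to help dissolve the membranes and carry their lipids into the upper phase, we would expect a smaller bias, roughly a point or less.

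While the homogenate waits, our chain may also meet a lipase. Being cut free does not change its identity, but base-catalysed methylation would then miss it. A large, selective release would be needed to move the total, and keeping the homogenate cold, extracting promptly and using acid-catalysed methylation leaves little room for that.

Finally, the chain meets air during drying, where linoleate oxidises faster than oleate. We would need to destroy nearly a tenth of it to lose one point, which is unlikely with gentle evaporation under vacuum or nitrogen.

So we should expect about 13% linoleate in the total methyl esters, with roughly 12 to 14% unsurprising, and you can book the GC. That describes the whole extract, while a degummed oil would be nearer the triacylglycerol value of 10%.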